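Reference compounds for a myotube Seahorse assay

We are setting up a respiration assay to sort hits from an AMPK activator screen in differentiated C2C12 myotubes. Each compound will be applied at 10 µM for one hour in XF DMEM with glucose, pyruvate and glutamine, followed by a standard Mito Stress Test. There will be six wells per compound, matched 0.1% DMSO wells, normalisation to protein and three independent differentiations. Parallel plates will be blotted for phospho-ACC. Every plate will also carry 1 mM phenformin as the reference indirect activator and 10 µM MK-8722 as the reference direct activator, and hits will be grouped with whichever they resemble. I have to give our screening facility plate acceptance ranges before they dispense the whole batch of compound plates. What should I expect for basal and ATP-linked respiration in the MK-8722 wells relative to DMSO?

Oxygen consumption in resting myotubes is set mostly by ATP demand. Phenformin lowers it by inhibiting complex I, with AMPK activation following, whereas MK-8722 binds AMPK directly. The resulting ACC phosphorylation favours fat oxidation, but your medium supplies no fatty acid, and switching fuels changes oxygen use only modestly anyway. An hour is also too short to build appreciably more mitochondria. From AMPK activation alone, I would expect basal and ATP-linked respiration close to DMSO.

The uncertainty is whether AMPK activation is all you get at 10 µM. That is far above the concentration needed to activate the purified enzyme, and your XF medium has no serum or albumin to bind the compound. MK-8722 is lipophilic, so some may stick to plastic and some may accumulate in cell membranes, including the inner mitochondrial membrane. There it could impede electron transport, lowering both basal and ATP-linked respiration, or increase proton leak, holding basal respiration up while the ATP-linked portion falls. I can't say that either happens in your cells, but being a direct activator does not exclude them.

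Your blots would not settle this, because mitochondrial stress also raises phospho-ACC. Matched DMSO and protein normalisation cover solvent effects and differences in cell mass, but a compound effect would repeat across all three differentiations. An acceptance window centred on 100% could then reject perfectly good plates. Worse, hits that mildly inhibit mitochondria would resemble your direct reference and be sorted into the wrong group.

So roughly 100% of DMSO is a reasonable hypothesis for both measures, but I am not confident enough to make it a specification. Before the batch is dispensed, run a pilot plate from each of three differentiations in the exact assay medium, with DMSO, phenformin and MK-8722 at 0.1, 0.3, 1, 3 and 10 µM, alongside the phospho-ACC blots. Keep 10 µM if respiration stays flat, and otherwise take the lowest concentration that gives full ACC phosphorylation. Give the facility ranges based on the mean and spread you measure at that concentration.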